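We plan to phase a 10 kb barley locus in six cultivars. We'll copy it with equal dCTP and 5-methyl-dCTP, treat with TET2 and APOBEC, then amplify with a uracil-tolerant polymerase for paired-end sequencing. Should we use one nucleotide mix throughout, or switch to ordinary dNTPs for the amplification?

Switching would drop an ingredient because its known job is finished, just after the template has been extensively rewritten. A molecule can hold the right information and still copy poorly, and in long amplification only completed copies multiply.

Here conversion fixes your C-to-T pattern, but ordinary dNTPs may then give little full-length product, leaving you nothing to phase. That can happen with human DNA of this length. For barley it is a suspicion, and the cause is unknown.

I would keep 5-methyl-dCTP in both steps, because it can rescue the second PCR and still pairs with G, preserving the pattern. Start with 100 µM each of dCTP and 5-methyl-dCTP, and 200 µM each of the other three nucleotides. Pilot one cultivar beside an ordinary-dNTP control, sampling between 15 and 30 cycles. If the gel confirms a good 10 kb band, use the methylated mix for all six.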